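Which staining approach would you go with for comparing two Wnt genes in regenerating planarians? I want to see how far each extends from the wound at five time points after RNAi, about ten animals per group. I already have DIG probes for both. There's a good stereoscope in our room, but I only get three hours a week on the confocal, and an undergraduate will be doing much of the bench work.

Go with colorimetric whole-mount in situs using NBT/BCIP, one probe per animal. Your DIG probes and stereoscope are enough to measure extent, and the protocol suits an undergraduate. Two genes, five times and two RNAi conditions already make 200 animals, too many for your confocal allowance.

1. Pilot both probes on spare regenerates to train the student and set development times.
2. Use size-matched animals starved for a week. For Schmidtea, remove mucus with 5% N-acetylcysteine for five minutes, fix in 4% formaldehyde for 20 minutes, and store in methanol at -20°C. If early blastemas tear, try nitric acid/formic acid (NAFA) fixation, which omits proteinase K.
3. Bleach in formamide and peroxide, then process in mesh baskets, hybridising overnight at 56°C and using anti-DIG-AP at about 1:2,000.
4. Develop control and RNAi animals together for the same time per probe, because longer staining enlarges the apparent domain. Polyvinyl alcohol in the developer helps weak Wnt signals.
5. Photograph at fixed settings and measure blind from wound to staining boundary, both in micrometres and relative to body length. For scattered cells, as with wnt1, record counts and distances.

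Double fluorescent in situs are better if you need to know whether the same cells express both genes. Relabel one probe with DNP or fluorescein and spend your confocal hours on the most informative time point.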